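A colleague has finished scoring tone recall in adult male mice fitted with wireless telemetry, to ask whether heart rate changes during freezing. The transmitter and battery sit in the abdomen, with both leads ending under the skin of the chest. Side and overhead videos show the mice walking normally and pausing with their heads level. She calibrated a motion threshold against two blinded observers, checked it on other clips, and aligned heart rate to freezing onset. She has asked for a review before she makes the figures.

Her scoring is appropriate, and she can make the figures.

Wireless equipment undermines freezing scores when a load on the head leads a mouse to rest the device against the floor or wall. An animal holding still with its nose down or head tilted could then be resting or freezing, and neither an observer nor a program can reliably say which. That situation calls for lighter or supported hardware, or for measuring behavior in a separate group.

Here the transmitter and battery are in the abdomen. There is nothing on the skull to prop up, and the side view shows ordinary movement and head carriage. Human scores are therefore a reasonable reference for her threshold, and there is no reason to add a cohort.

She should finish in the usual way, applying the same threshold and minimum bout duration throughout and showing that immobility is low before the first tone and rises during it. She can then average heart rate around freezing onset within each mouse and use mice as the units of analysis.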